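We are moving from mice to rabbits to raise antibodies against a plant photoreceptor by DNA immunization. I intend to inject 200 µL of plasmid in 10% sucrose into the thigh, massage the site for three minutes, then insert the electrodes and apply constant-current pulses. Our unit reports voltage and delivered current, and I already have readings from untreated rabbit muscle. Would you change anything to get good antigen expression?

Skip the massage and pulse the moment the injection is finished. Sucrose boosts the field only while conductance stays low. In mouse muscle, that benefit is gone within about five minutes, even with a generous bolus. Position the electrodes and arm the unit beforehand, allowing about double your baseline voltage. Calculate G = I/V, and take G_baseline/G_pulse as the approximate field multiplier. The rate in rabbits at your volume is uncertain, so compare conductance and reporter expression in separate muscles after zero, one and five minutes, then keep your timing fixed.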